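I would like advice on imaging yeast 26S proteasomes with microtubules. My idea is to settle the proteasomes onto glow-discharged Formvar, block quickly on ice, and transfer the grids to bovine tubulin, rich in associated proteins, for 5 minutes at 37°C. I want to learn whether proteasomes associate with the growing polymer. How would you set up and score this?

A contact in these images can arise because a proteasome holds a microtubule, or because the film holds one next to a proteasome. Formvar captures polymerizing microtubules even after your quick block, so a raw tally cannot separate the two.

Build the experiment around a comparison with latex beads of roughly proteasome size. Prepare proteasome grids, bead grids and grids that will receive only tubulin. The last will reveal any look-alike particles to drop from your scoring.

Keep each grid on ice for 10 minutes in 10% goat serum, followed by 3 minutes in 5% bovine serum albumin, using 20 mM Tris-buffered saline, pH 7.5. After a cold tubulin-buffer rinse, give 15 minutes in 10% goat serum at 37°C, then add tubulin. Supplement both sera with protease inhibitor cocktail at 1:100. This suppresses only part of the sticking. Warm incubation can subtly alter samples, so inspect the proteasomes' appearance as well.

In random fields, score the share of proteasomes and of beads that touch a filament. Report association only if the proteasome share is distinctly greater.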